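Material that a reagent cannot get into tends to be reported as missing. Today I read about curli, a bacterial fibre that must be split with formic acid before immunoblotting. One treatment usually does for cultures, but gut samples can stay bandless without repeated rounds, possibly because debris protects the fibres.

Then I read that trifluoroacetic acid, good at opening several bacteria for protein analysis, gives poor peptide coverage in *Staphylococcus aureus* despite normal protein yield. Its wall possibly resists. Both recipes were proved on easier material.

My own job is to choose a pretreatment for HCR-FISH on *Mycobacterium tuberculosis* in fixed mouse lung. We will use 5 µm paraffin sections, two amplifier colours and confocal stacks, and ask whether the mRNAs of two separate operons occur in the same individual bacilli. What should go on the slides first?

I too could borrow a recipe from easier material and mistake exclusion for absence. Protease and lysozyme would be my single acid treatment, capsule and mycolic acids my debris, and visible rRNA my reassuring protein yield. I'd probably miss much mRNA and undercount double positives.

Repetition is unlikely to help, since these layers need different chemistry. I'll work from the surface inward with RNase inhibitor: amylase and pullulanase, 1% SDS, proteinase K, achromopeptidase, then 0.2 M HCl for 2.5 minutes. The recombinant mycolate esterases TDM hydrolase and lysin B get two hours, lysozyme gets one, and heat retrieval comes last. Labs disagree on the benefit, so I'll verify detection of a known expressed mRNA in each colour first.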